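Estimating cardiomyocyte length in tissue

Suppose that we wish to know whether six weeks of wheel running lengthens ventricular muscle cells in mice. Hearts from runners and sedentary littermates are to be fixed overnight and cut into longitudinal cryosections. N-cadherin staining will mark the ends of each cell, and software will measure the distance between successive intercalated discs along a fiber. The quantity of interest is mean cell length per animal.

A length measurement is only as good as the detection of its endpoints. If the software misses one disc, it reports two cells as a single long one. Disc contrast therefore matters greatly, and much of it is decided at fixation.

Prepare 3% glyoxal by adding 7.5 mL of the 40% solution to 92.5 mL of PBS. Perfuse the heart and leave it in this fixative overnight at 4 °C. A serviceable continuation is one night in 15% sucrose and another in 30% before freezing.

It is tempting to adopt a published brain or cell formula, but many contain 0.8% acetic acid. With at least one N-cadherin antibody, this reduces signal-to-noise in overnight-fixed mouse heart by a factor of several. Ethanol at 20% exacts a much smaller price, about 10–30%. The stronger brain formula, 9% glyoxal with 8% acetic acid, stains poorly and shrinks muscle fibers relative to paraformaldehyde, which is particularly unwelcome when measuring cell dimensions.

For the running experiment, fix both groups in glyoxal and PBS alone.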